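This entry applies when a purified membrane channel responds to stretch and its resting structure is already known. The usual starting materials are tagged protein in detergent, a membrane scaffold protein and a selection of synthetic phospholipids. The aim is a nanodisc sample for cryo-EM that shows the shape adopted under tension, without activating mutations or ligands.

1. Try high-melting DSPC first, assembling at room temperature, far below its 55 °C transition. Bulk thickness can mislead in discs, where this long lipid expands MscL and thinner DMPC and DOPC leave it shut.
2. Prepare DOPC discs with the same scaffold, so that differences can be attributed to lipid.
3. Before freezing grids, compare both samples' DEER distance distributions with a simulation of the resting structure. Image DSPC only if it reproducibly departs further, because the effect is known for just one channel and its cause is uncertain.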